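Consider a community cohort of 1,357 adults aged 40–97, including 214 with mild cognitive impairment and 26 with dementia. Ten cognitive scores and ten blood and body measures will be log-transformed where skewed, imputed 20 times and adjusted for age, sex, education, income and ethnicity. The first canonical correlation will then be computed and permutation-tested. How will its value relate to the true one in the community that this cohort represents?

Canonical correlation analysis chooses the weights that make the two sets of measures agree best in the sample, so it fits some noise along with any real association. With ten variables on each side and 1,357 people, unrelated sets would give a first correlation of roughly 0.15. The inflation shrinks as the real association strengthens. As rough estimates, a single dominant true correlation of 0.30 would appear as 0.32, and one of 0.50 as 0.51. Permutation testing assesses whether the value exceeds chance, but does not correct it, and neither does pooling the imputations.

Could the participants with impairment be creating the correlation through their extreme scores? That would distort the estimate if they were overrepresented, or if a handful of wild values dominated it. Here, about 16% have mild impairment and 2% have dementia, which is plausible for a community of this age, and skewed measures are transformed. These people belong to the population being described, so their contribution is part of its true correlation. Removing them would answer a different question.

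The computed value will therefore tend to be slightly above the community's true adjusted correlation, by roughly 0.01–0.02 for a moderate association and more for a weak one, with sampling uncertainty of about ±0.05.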